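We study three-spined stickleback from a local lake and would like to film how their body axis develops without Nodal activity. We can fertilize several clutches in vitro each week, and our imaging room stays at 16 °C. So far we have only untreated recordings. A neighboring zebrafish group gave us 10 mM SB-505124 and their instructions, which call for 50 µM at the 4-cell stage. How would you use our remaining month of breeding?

Spend your first clutches testing when to start, because zebrafish timing can fail badly in another fish. Medaka disintegrate if they meet this inhibitor before the blastula stage, yet a mere 7.5 µM given to blastulae yields intact embryos with lost somites, severe nervous system defects and often cyclopia. A dose series begun entirely during cleavage could miss such a window.

For stickleback, a working starting point is 15 µM added about 20 hours after fertilization at 16 °C. That takes 1.5 µL of your stock per milliliter. Whether stickleback share the medaka sensitivity has not been established, so check directly.

Divide siblings among cleavage, early blastula and late blastula starts, judged by appearance, and include the 20-hour condition. At each start, try solvent alone and several concentrations, such as 7.5, 15 and 30 µM. Film for five days. Record how many remain whole, then score defects among those survivors. For the remaining clutches, use the stage that preserves survival and the lowest concentration that gives consistent defects.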